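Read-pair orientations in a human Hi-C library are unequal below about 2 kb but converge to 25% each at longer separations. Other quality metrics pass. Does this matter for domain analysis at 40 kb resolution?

No, this is normal and won't affect domain analysis at 40 kb. The imbalance at short range comes from undigested or religated fragments and dangling ends, which give inward pairs, and self-circles, which give outward pairs. Convergence to 25% by about 2 kb indicates that pairs beyond that distance are overwhelmingly true ligation products.

At 40 kb, the affected pairs fall almost entirely on the main diagonal, with a few straddling adjacent bins. Ignoring the first two diagonals, the default in cooler balancing, excludes them, so keep that setting for insulation scoring too. If your domain caller uses those diagonals, remove cis pairs closer than 2 kb in all orientations before binning.

Go ahead with the balanced matrix. An insulation window of about 400 kb is a sensible start, and checking 200 and 800 kb will show which boundaries are robust.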